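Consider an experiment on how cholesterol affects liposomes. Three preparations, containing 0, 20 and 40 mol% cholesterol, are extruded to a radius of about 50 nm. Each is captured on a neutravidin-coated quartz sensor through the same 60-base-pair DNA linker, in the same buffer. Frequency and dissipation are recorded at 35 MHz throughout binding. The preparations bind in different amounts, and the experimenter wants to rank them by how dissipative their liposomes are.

Rank the preparations by the prefactor a in

ΔD = a|Δf|^0.85.

For spheres held above a sensor, |Δf| is proportional to coverage, but ΔD grows roughly as coverage^0.85 because even distant neighbors interact through the liquid. The familiar ratio ΔD/|Δf| therefore varies as |Δf|^−0.15, and a preparation that binds twice as much appears about 10% less dissipative. Extrapolating the ratio linearly to zero retains most of this bias, since the ratio does not level off at any measurable coverage. That procedure belongs to directly adsorbed particles.

The analysis has six steps.

1. Use the same overtone and frequency normalization throughout. Zero both signals immediately before the liposomes bind, because any offset from the linker layer distorts the power law.
2. Plot log ΔD against log |Δf|, from where both signals clearly exceed noise and drift up to the plateau. Bin the data so that the many plateau points do not dominate.
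3. Fit each slope β freely. The plots should be straight, with slopes near 0.85.
4. Fix one exponent for all preparations, choosing 0.85 unless the data support another common value. Calculate a = exp[mean(ln ΔD − β ln |Δf|)] for each run.
5. Confirm that ΔD/|Δf|^β is flat against |Δf| and that a is unchanged over a range common to all runs. If the exponents differ, the prefactors cannot be compared, so compare ΔD at equal |Δf|.
6. Report a with its exponent, units and fitting range. Values of roughly 0.1–0.3 are typical of tethered vesicles when ΔD is in units of 10⁻⁶ and Δf is in Hz.

A larger a indicates more dissipation at a given frequency shift. It is an empirical index that also depends on particle size, linker length and medium, so these must match before a difference is attributed to membrane softness.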